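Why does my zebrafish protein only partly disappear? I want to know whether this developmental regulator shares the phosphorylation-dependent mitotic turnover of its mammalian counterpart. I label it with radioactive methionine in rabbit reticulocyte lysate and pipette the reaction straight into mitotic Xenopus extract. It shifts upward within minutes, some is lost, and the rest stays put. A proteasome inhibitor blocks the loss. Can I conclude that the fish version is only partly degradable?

You cannot conclude that yet, because the rabbit lysate has kinases of its own. Your protein may enter the assay already carrying phosphates. Where an intermediate level signals destruction and a high level protects, preloaded molecules spend less time at risk, so an excess ends up in the stable upper band. That has been shown for a single muscle transcription factor, and you need to test it on yours.

Set aside some untreated translation. Mix another aliquot with agarose-bound alkaline phosphatase at 37°C for 30 minutes, titrating until only the fastest species is left. Give a third aliquot plain beads to control for warming and sticking. Put all three through desalting spin columns to clear beads and free methionine. The immobilized enzyme matters, since dissolved phosphatase would disturb the extract.

Add 2 µL of each, with comparable counts, to 18 µL of the same extract at 25°C. Over an hour, plot the total of every form relative to its starting total. If the treated protein shifts later and disappears more fully, direct addition understated its degradability. If nothing changes, keep your present preparation.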